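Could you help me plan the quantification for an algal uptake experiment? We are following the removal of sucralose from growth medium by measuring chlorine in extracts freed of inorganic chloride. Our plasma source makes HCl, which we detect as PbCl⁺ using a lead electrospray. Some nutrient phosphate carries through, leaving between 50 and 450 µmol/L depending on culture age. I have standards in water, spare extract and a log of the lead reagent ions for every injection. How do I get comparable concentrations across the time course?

Your priority is to find out how much chlorine response survives at each phosphate level. It will be tempting to divide by the logged reagent ions, but their decline is likely to be about three times the true loss. Phosphate-rich extracts would read high, which could look like sucralose removal as the algae consume their phosphate. The likely explanation is that the missing ions become PbH₂PO₄⁺, which can still make PbCl⁺ from HCl, although less efficiently.

First, keep lead unless you have a reason to change. For alternatives, consult aqueous formation constants and look for a multiply charged metal whose first chloride log K exceeds both 1 and its nitrate value. Check nitrite binding as well, and reject metals that hydrolyze strongly. Barium lacks the selectivity you need.

Second, rank any candidates by calibration slope and by that slope divided by their summed reagent ions, counting all hydrates.

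Third, prepare one sucralose concentration in 0, 50, 150, 300 and 450 µmol/L phosphate, and inject each in replicate. Express the net PbCl⁺ signal as a fraction of its phosphate-free value, and call that S. Do likewise for the sum of PbOH⁺, PbNO₂⁺ and PbNO₃⁺ to get f. Take wide scans to see which new lead ions appear.

Fourth, estimate intermediate values with S ≈ f + α(1 − f). The fitted α describes how reactive the new ions appear relative to the originals. It may be near 0.7, but this equation has not been validated, so use your own fit.

Finally, run blanks to check for chloride in the lead solution, and divide each blank-corrected concentration by S. Spike both early and late extracts to check recovery. This matters because the mechanism is inferred and the tolerance is untested in complex samples like yours. Dilute anything above about 500 µmol/L phosphorus.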